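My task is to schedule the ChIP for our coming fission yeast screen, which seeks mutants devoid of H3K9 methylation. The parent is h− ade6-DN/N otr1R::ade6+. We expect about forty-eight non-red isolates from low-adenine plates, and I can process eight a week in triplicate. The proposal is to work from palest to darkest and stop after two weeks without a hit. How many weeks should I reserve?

A stopping rule depends on the queue having the best prospects at the front. If the queue is ordered by an uncalibrated indicator, early failures may only show that its highest values come from something else, and the search ends just short of what it was meant to find.

My queue is ordered by paleness. That would be reasonable with ade6-m210, where clr4∆ is almost colorless. With ade6-DN/N, cells lacking the mark entirely can be quite pink, while chaperone, transcription and pigment defects give whiter colonies. Sixteen of those at the front would have me declaring the screen empty.

So the order needs fixing before the calendar. This allele effect is unexplained and isn't seen identically everywhere, so week one goes to plating the parent and a same-allele clr4∆ for four days at 30 °C. I'll restreak the isolates beside them in week two and rank by resemblance to clr4∆, giving no credit for extra whiteness. Week three is tlh RT-qPCR, to set aside pink RNAi mutants, which keep it largely silent. Then I'll reserve one week per eight remaining candidates, six at most, for H3K9me2 ChIP at dg and tlh.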